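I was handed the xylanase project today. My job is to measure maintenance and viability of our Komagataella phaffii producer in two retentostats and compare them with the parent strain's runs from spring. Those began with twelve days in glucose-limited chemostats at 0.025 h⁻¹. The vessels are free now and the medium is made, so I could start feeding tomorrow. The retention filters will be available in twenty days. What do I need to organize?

I must delay inoculation so that chemostat feeding starts twelve days before the filters are ready. That matches the parent's seven or so volume changes. Starting now is tempting, but steady state would not guarantee the same adaptation to near-zero growth. An extra week, despite adding few generations, could almost double maintenance and lower viability and yield, and I would blame xylanase. I will confirm steady state and switch on day twelve. The evidence is too thin to define a safe delay, so I would need replicates at both durations before allowing longer.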